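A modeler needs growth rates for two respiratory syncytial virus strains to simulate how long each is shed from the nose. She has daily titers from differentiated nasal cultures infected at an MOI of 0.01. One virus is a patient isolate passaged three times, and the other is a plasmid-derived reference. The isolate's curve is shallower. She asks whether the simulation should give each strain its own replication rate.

A fitted rate inherits whatever shaped the curve, so start with the inoculum. Suppose each infectious unit comes with r defective interfering particles that titration cannot see. At MOI m, cells receive an average of rm such particles. If they land independently, the Poisson probability of receiving none is exp(−rm). The share of initially infected cells that also receive one is therefore

f = 1 − exp(−rm).

Taking r = 20 purely for illustration gives 2% at 0.001, 18% at 0.01 and 86% at 0.1. Passage can raise r, so equal MOIs need not mean equal interference, even at 0.01.

Because f shrinks with m while an intrinsic handicap remains, varying the dose separates the explanations. Infect at least three inserts per strain at each of those MOIs, designate 0.001 as primary, and test log titers for a strain-by-dose interaction, allowing for repeated sampling.

Fit rates to the rising phase at 0.001. A deficit found only above that dose probably belongs to the stock and does not justify separate rates. Since r is unknown, confirm with an independent preparation.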